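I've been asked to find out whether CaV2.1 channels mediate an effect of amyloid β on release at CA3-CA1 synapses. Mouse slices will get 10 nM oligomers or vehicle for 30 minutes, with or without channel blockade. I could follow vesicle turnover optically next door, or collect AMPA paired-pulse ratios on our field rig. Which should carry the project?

To show that a blocker removes an effect, I first have to see the effect. With the ratio, I'd be watching through a downstream component that the treatment might also modify. Two changes along one chain can leave its output looking untouched.

The downstream component here is the AMPA receptor. More release ought to bring the ratio down, but if oligomers leave receptors desensitized before the first pulse, that could prop it up. I might see no amyloid effect to block, and dismiss the channels wrongly. I shouldn't assume this happens. The explanation hasn't been replicated, and labs don't agree that desensitization normally lowers the ratio, so I need my own controls.

I'll go next door, since an unchanged ratio wouldn't tell me that release was unchanged. I'll measure FM1-43 unloading in all four groups and stick to 10 nM, as low doses can enhance release while higher ones can depress it. If CaV2.1 drives an increase, blockade should prevent it.

Our rig can supply corroboration. I'll suppress desensitization with 100 µM cyclothiazide in oligomer and vehicle slices alike, matching solvent and duration. After at least 10 minutes I'll take baseline pairs, including 25 and 50 ms intervals, then repeat after treatment. I'll also run slices for the same time without cyclothiazide, to learn what it does by itself.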